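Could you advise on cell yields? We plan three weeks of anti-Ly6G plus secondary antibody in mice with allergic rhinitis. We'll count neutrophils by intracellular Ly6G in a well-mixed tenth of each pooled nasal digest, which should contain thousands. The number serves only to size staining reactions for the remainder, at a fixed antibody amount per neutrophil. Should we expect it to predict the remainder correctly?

Sampling error is the obvious concern, but with thousands of well-mixed cells it will be only a few percent.

You are also giving one number to a mixture, which misleads when the parts change differently and the conclusion concerns one of them. This regimen can reduce nasal Siglec-F+ neutrophils more consistently than Siglec-F− ones, for unknown reasons. Labs report mixed results, so anyone interpreting a depletion should check each subset at every timepoint.

Your calculation, however, treats every neutrophil alike. Even if one subset vanished, it would vanish from the aliquot and the remainder equally, and the sum would still be the number you need. Expect the remainder to hold about nine times the aliquot's count, apart from handling losses. Count the total as planned, multiply by nine and size your reactions accordingly.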